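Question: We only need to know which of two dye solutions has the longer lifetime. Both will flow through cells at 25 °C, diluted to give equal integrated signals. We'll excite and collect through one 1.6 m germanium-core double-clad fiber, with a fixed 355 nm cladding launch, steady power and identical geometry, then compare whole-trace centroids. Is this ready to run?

Best answer: Most people would ask about bleaching, but your flow keeps replacing the illuminated dye.

More interesting is that the delivery path can shine into the detection channel, where its light gets mistaken for the sample's. This fiber gives a burst mainly from its launch end, about 16 ns before the sample pulse. That pulls centroids earlier, which is why absolute lifetimes call for a time gate.

To reverse a ranking, though, the burst would have to contribute differently to the two traces. Your fixed launch and power make it the same size, and your equal totals make it the same fraction. Both centroids move toward the same early point by the same proportion, narrowing the gap while preserving the order. Run it as planned, and take the later centroid as the longer lifetime.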